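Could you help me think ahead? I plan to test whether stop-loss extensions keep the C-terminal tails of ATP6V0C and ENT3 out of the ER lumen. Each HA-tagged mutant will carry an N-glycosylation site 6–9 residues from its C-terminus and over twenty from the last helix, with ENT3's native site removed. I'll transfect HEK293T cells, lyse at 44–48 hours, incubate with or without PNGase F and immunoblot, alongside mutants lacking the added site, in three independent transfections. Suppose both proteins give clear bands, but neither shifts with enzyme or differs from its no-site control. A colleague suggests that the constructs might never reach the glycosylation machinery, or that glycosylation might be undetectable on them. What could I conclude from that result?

I start with what the comparisons cancel. The no-site mutant matches the protein's odd mobility, and PNGase F tests for a glycan on the same polypeptide. Both are negative references, though, so a general failure to glycosylate would look like a cytosolic tail. How plausible is that failure?

Could the constructs miss the machinery altogether? Both are multipass proteins whose early helices direct them to the ER before the extension is translated. Even if they later move to lysosomes, they start where oligosaccharyltransferase works. Wholesale mistargeting with clear bands for both seems unlikely.

Could a lumenal site go unused or unseen? More than twenty residues from the helix comfortably exceeds the roughly twelve to fourteen needed to reach the enzyme. Sites this near the C-terminus are modified after translation, chiefly by STT3B, which HEK293T cells have. Efficiency can be incomplete, especially for NXS, so I would use NXT, but near-zero use in both proteins would be surprising. A glycan adds roughly 2–3 kDa, which should be obvious on small ATP6V0C and resolvable on ENT3 with a suitable gel, particularly with its native glycan gone. Inactive PNGase F would not explain the result either, since a glycosylated protein would still run above its no-site control.

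One difference that might not cancel is survival, because the blot shows what accumulates over two days. A glycosylated minority could be selectively degraded, but that would not readily explain the abundant unmodified protein.

I would conclude that the extended tails of both proteins are predominantly kept out of the ER lumen, most likely through failed insertion of the last helix, without claiming that no molecules translocate. Your colleague's alternatives are unlikely. ENT3 with its native site restored would confirm targeting and detection, and a short, minimally polar tail carrying a reachable site would help tie the failure specifically to the stop-loss sequence.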